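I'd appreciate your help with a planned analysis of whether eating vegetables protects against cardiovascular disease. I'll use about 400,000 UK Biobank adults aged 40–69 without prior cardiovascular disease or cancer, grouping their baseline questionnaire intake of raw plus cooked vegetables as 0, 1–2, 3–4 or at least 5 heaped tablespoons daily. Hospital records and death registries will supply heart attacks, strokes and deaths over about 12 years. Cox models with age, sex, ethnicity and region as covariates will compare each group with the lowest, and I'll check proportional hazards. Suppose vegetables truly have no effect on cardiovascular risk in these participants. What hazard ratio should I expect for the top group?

A hazard ratio of 1 would follow from no causal effect only if the intake groups were otherwise alike in risk after adjustment. Consider, then, the daily life of a middle-aged British volunteer who reports eating no vegetables at all. That is an unusual habit, and compared with someone eating five tablespoons, this person is more likely to smoke, be inactive, have a low income and eat poorly in other ways. Their arteries experience those exposures before recruitment and throughout the following twelve years.

Age, sex, ethnicity and region capture little of this, so the model will credit the difference to vegetables. The imbalance need not be large. As a rough illustration, if smoking doubles risk and 16% of the lowest group smoke against 8% of the highest, smoking alone gives a ratio of 1.08/1.16, or about 0.93. Similar contributions from deprivation and inactivity would bring it near 0.8. The large cohort narrows the interval around this biased value, and the proportional hazards check can pass because the bias persists steadily over time.

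Some participants will also have changed their diet because of their health. A person with diabetes or hypertension may eat more vegetables on advice, raising the ratio, while a frail person may stop cooking, lowering it. Excluding prior cardiovascular disease and cancer removes some of this, and the remainder is unlikely to cancel the broader social and behavioural gradient.

The expected hazard ratio for the top group is therefore below 1, roughly 0.8 and plausibly 0.7–0.9, probably with a confidence interval excluding 1, even though vegetables do nothing. The model should add smoking, deprivation, education, activity, alcohol and other dietary factors, and show how far the estimate moves towards 1. Because these are measured imperfectly, a small remaining association would still not establish protection.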